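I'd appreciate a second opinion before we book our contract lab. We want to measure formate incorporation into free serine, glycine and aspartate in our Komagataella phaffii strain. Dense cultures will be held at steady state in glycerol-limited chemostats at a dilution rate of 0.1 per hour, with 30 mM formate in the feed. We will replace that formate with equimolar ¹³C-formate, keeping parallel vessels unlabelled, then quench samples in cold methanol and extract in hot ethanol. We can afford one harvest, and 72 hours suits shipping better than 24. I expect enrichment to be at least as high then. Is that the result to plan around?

At a dilution rate of 0.1 per hour, 24 hours gives 2.4 vessel volumes and 72 hours gives 7.2. By washout alone, about 91 percent of the original material is replaced at the earlier time and over 99.9 percent at the later one. Free amino acids generally turn over faster than that, and unlabelled carbon returning from old protein diminishes with time. Both favour your expectation.

For enrichment to fall, the labelled supply would have to weaken or the metabolism change. K. phaffii readily oxidises formate to carbon dioxide, so a dense batch culture could exhaust a single dose and then lose label from its free pools. Your feed replenishes it continuously, however. Oxidation may keep enrichment low, but should do so equally at both times, as should dilution by glycerol carbon.

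Might the cells gradually induce more formate dehydrogenase? They are already at steady state with 30 mM formate, and an equimolar isotope swap gives them no new stimulus. Genetic adaptation is possible in chemostats, but 72 hours is only about ten generations, so a takeover that changes this flux seems unlikely. Leakage during cold methanol quenching would affect recovery at either harvest and should have little effect on isotope ratios. Your unlabelled vessels cover natural abundance.

The three amino acids need not label equally. Serine can receive formate carbon through the folate pool, while aspartate can acquire it through refixed carbon dioxide, and glycine may label only weakly. That affects how you interpret the routes, but gives no reason for a late decline.

Yes, I'd plan with good confidence on enrichment at 72 hours being similar to or somewhat above that at 24, within measurement error. Book the 72 hour harvest.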